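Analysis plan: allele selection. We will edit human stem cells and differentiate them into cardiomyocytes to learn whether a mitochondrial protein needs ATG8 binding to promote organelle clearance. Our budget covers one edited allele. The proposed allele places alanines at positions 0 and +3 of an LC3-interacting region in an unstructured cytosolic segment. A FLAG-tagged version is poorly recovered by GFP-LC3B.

Only LC3B has been tested. This allele could retain most other ATG8 interactions and support normal clearance, falsely suggesting independence. Before editing, we will also construct a deletion of approximately −1 through +8, since flanking residues may sustain binding. Both mutants and wild type will undergo pull-downs with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Recovery will be divided by input and captured bait, then expressed relative to wild type. An allele qualifies if every wild-type interaction drops strongly and reproducibly, with abundance, localization and turnover preserved. If both qualify, we will choose the substitutions.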